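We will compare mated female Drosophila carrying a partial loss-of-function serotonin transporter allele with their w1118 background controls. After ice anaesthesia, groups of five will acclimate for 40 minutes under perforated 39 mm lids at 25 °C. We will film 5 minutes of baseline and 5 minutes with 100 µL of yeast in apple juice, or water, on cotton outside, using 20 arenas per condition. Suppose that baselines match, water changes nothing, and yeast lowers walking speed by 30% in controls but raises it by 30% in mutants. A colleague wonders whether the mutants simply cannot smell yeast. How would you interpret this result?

Flies unable to detect the stimulus should treat it like water and keep walking at their baseline speed. These mutants instead speed up by 30%. Because the cotton is outside the lid, they cannot taste it, and the water control accounts for added humidity and the disturbance of delivery. Matching baselines also argue against a general locomotor defect, and both genotypes had the same anaesthesia and recovery. An inability to smell the stimulus therefore does not fit, although the assay does not measure whether their sensitivity is exactly normal.

The appropriate analysis uses each arena's change from baseline, with 20 arenas per condition as the replicates, and tests the genotype-by-stimulus interaction. Opposite changes of this size, if consistent across arenas, would be a clear result. The stimulus should be described as yeast in apple juice, since both contribute volatiles.

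The mutants do detect the food odour, and the serotonin transporter allele reverses their locomotor response to it, from slowing down to speeding up.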